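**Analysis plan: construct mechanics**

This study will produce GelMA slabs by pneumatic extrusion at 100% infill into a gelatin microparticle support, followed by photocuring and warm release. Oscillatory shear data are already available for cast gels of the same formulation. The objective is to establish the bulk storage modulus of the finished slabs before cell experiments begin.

We will provisionally divide cast G′ by 15–20, treating the result as an order-of-magnitude value that may still be too high. Simple dilution and porosity adjustments will not be used, because they predict only about threefold softening. Losses can exceed tenfold regardless of full infill, probably because embedded support particles melt and leave pores.

Since this divisor has limited validation, we will measure three independent print batches after release, alongside same-ink castings at matched rheometer settings. The measured cast-to-print ratio will supersede it in all analyses.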